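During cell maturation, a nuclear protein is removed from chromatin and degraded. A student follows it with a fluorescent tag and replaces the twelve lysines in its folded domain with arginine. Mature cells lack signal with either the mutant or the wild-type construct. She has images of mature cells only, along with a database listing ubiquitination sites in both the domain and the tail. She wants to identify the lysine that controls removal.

A hasty report would declare the folded domain irrelevant and send the search to the tail, possibly abandoning the very residue she wants.

**Question 1. Why does her result leave the domain in contention?**

It shows only the combined effect of twelve changes. One could prevent normal removal while the rest cause the protein to be lost anyway. Arginine retains positive charge, but it might still disturb folding, alter nearby modifications or favor another degradation route. Additional lines would all share that bias. Neither the mechanism nor the frequency of this masking is established, so she must test whether it applies here.

**Question 2. What should she build?**

This is the decisive step. She should rank lysines by the database evidence, even if it comes from other tissues, and fall back on conservation and surface exposure where necessary. From the wild-type gene, she should make single mutants of the leading sites and one small combined mutant. That set may include tail sites and should retain the best domain candidates while changing few residues within the fold. If she had roughly ten candidates and no useful ranking, she could test each alone. A lysine-free background would risk the original problem.

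**Question 3. How should she establish a hit?**

She first compares abundance with wild type before maturation and in cells that normally retain the protein. Weak signal there makes later absence poor evidence, although strong signal cannot guarantee an unmasked result. She then scores the proportion of stage-matched cells that remain fluorescent, requiring agreement among independent lines.

For a positive set, she tests the suspected lysine alone against all remaining sites together. Persistence only in the single mutant locates the effect. If all singles are negative, small combinations test redundancy. Finally, she checks localization and photobleaching recovery to exclude tighter binding. Only direct biochemical evidence can show that the residue accepts ubiquitin in those cells.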